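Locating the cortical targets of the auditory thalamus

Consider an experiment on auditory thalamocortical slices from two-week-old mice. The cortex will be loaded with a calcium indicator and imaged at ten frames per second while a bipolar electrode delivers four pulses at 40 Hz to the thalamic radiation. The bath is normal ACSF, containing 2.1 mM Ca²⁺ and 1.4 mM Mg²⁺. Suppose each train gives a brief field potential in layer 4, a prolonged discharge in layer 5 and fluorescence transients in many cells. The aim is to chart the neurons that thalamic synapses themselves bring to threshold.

Suppress recurrent activity before collecting the map. The prolonged discharge is an UP state, a network burst, and most responders fire only during it. Slow imaging cannot distinguish them from directly driven cells. Weakening the stimulus risks losing both groups, because UP states can begin at lower currents than detectable short-latency spiking.

Prepare high-divalent ACSF with 4 mM Ca²⁺ and 4.2 mM Mg²⁺, substituting chlorides for phosphate and sulfate salts, or use 40 μM APV. Monitor layer 5 multiunit activity and select a current, typically 50–100 μA, that evokes UP states on consecutive trials in normal ACSF but none under suppression. Confirm that the early field potential remains, then image, expecting roughly a tenth to a fifth as many responders. Patch several to check for short, consistent latencies.

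The threshold ordering rests on limited evidence, so check it over about 10–150 μA. Normal ACSF suffices if early spiking is reliable and plateaus before bursts appear.

Suppression may silence direct responders even with the field potential intact. Present a map made this way as a possibly biased subset of them.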